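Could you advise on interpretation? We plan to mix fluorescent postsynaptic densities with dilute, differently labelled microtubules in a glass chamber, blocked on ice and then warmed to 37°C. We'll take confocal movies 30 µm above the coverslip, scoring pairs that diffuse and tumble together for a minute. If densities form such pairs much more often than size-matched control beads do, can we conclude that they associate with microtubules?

Chance overlap in a blurry image is the usual objection, but unconnected objects won't tumble together for a minute. Your cold-blocked, warm-used surface does resemble a troublesome arrangement. Solids can retain material through many weak attractions, and they fake an association when they pin both partners side by side. On Formvar grids blocked only on ice, microtubules can stick beside densities, which is why those grids get another serum block at 37°C.

That artefact needs a shared support, and your pairs are floating far from one. The glass cannot be holding them together. Run the experiment as planned, and read a clear excess over the beads as evidence of association under these conditions.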